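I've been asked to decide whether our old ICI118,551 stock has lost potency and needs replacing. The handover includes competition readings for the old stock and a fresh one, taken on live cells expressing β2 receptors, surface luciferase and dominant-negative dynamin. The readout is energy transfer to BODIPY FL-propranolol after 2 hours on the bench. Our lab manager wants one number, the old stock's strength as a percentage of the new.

The arithmetic is 100 × IC50(fresh)/IC50(old), so everything rests on those two fits. The bench incubation worries me. Under these conditions, a little ICI118,551 drives bystander BRET above the tracer-only level before displacement wins. The dynamin construct is no protection, as it stops uptake while receptors can still reach the surface. Whether that explains the hump is unproven, but I can't trust a sigmoid through it either way.

I'll rerun both stocks on one plate with 300 nM tracer, for 2 hours on ice, which should give ordinary curves. I need tracer-free, tracer-only and saturating-competitor controls, and I must read straight after adding substrate.

After subtracting background and scaling to tracer alone, I'll examine the dilute end for a repeatable excess over 100%. I won't drop points or lock the top to disguise one. If both curves fall monotonically, I'll fit one-site models, expecting roughly 10 nM for the fresh stock. A second plate left longer on ice will check equilibration. Then I can report the percentage, with the temperature noted.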